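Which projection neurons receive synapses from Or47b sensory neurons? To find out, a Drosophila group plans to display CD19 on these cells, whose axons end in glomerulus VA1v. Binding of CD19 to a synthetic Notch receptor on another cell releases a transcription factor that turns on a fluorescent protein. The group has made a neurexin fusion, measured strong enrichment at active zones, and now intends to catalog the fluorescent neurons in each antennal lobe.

Choose the targeting domain by testing it against known non-partners, and start with synaptobrevin and syndecan in place of neurexin. The reason follows from how a cell becomes fluorescent.

As a rough model, write the signal a cell receives as S = R × (Ls × As + Ln × An). R is receptor availability, L is accessible ligand density, and A is contact area, with s and n marking synaptic and nonsynaptic sites. The cell is scored when S crosses a detection threshold.

Enrichment says only that Ls exceeds Ln. For a non-partner, As is zero, leaving S = R × Ln × An. The enrichment ratio does not tell us whether this crosses threshold. That probably explains why well-localized neurexin fusions label neurons of other glomeruli. Staining also cannot measure effective signaling, and syndecan can be visible along axons yet trace selectively. We must therefore observe cells for which As is zero.

1. Attach CD19's extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus. Use a receptor with neuroligin's intracellular domain.

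2. Drive each ligand in Or47b neurons. Confine the receptor to projection neurons of many glomeruli, with a membrane-bound reporter to reveal dendrites.

3. Calculate E = M − B, where M is the mean number of labeled uniglomerular neurons outside VA1v per lobe and B is that number without the driver. Reject the ligand if E is positive beyond sampling noise. Count multiglomerular neurons separately.

4. Compare VA1v labeling with known cell numbers. Low R can hide partners, so stain for tagged receptor.

5. Vary ligand copy number and recalculate E, since dose can raise both ligand terms.

6. For each passing ligand, report the fraction of hemispheres containing each partner. Confirm new ones by electron microscopy or paired recordings.

Support comes from few glomeruli, and findings elsewhere are mixed, so measure E for your own constructs.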